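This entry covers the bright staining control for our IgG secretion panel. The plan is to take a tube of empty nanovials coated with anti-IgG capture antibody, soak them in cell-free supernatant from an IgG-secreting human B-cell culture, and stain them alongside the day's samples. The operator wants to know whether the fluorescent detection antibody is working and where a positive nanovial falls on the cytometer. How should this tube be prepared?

1. Combine the nanovials with the supernatant as it is, with no soluble anti-IgG added. IgG from the surrounding liquid is the intended signal, and a free antibody would only compete with the coating for it.
2. Mix during the usual soak so that all the nanovials are exposed evenly.
3. Wash away the supernatant so that unbound IgG cannot take up the detection antibody. Captured IgG stays put through ordinary washes.
4. Stain on ice with the same detection mix as the samples, so that the control checks the reagent actually in use.
5. Run the tube beside stained nanovials that never met supernatant, which show the dim end of the scale.

Soluble anti-IgG does belong in tubes where cultured human B cells are loaded in bulk to measure their individual secretion. There, nanovials holding IgM-positive cells gain false IgG signal even on ice, so we add a blocker beforehand and rinse it out before warming. This control contains no cells, and no signal has to be credited to one. Prepare it with the plain soak.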